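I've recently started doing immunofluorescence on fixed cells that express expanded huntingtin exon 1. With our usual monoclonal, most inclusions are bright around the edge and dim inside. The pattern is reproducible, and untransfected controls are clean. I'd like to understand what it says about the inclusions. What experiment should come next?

Most people would try harsher permeabilization or retrieval, assuming the core keeps antibodies out. Hold off, because a different clone can fill such inclusions without either treatment, and retrieval may alter the pattern.

Check your antibody's epitope, then co-stain with one against the pure proline repeats, raised in another species. Try several clones and compare intensity profiles across the same inclusions.

A filled center inside your ring argues against general IgG exclusion and suggests that rim and core offer different epitopes. If every clone gives rings, the explanation remains open.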